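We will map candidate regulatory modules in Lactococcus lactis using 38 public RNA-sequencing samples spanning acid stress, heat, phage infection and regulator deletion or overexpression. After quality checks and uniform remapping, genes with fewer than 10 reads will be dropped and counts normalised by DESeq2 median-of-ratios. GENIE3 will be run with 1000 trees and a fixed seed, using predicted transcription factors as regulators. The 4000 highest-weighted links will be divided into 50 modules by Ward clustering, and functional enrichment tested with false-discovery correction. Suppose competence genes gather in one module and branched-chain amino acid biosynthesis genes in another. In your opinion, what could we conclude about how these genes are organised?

GENIE3 uses random forests to predict each gene's expression from that of the candidate transcription factors, and ranks links by their contribution to the prediction. Clustering those links groups genes that share predictors, so a module reflects coordinated expression across the samples.

Genes in one operon would cluster simply because they share a transcript. That explains some of the grouping here, particularly for the adjacent leu and ilv genes, but co-transcription is itself real regulatory organisation. The competence genes lie in several separate operons, so their gathering also suggests control across loci.

Provided the enrichments pass the planned correction, we could conclude that competence and branched-chain amino acid biosynthesis each form a coordinately expressed group, with distinguishable patterns under these conditions. They are reasonable candidate regulatory modules, consistent with the known roles of ComX in competence and CodY in amino acid metabolism. Their exact boundaries depend on the choice of 50 clusters, and the highest-ranked regulators of each are the natural candidates for follow-up by deletion or promoter-binding assays.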